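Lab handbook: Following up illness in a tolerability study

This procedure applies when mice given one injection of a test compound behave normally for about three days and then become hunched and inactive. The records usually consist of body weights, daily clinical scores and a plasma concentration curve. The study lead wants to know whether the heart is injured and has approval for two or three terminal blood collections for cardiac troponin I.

The symptom-free days matter most, because troponin can rise then and normalize before illness, although damage persists.

1. Bleed treated and vehicle groups at about 24 hours, since peak exposure may precede injury.
2. Repeat at about 48 hours to cover later release.
3. Add 6–8 hours if possible, because leakage can start early.
4. Do not rely on routine histology, which can miss the damage.
5. Check these times with a pilot, since laboratories disagree on whether troponin subsides after 36 hours or remains high at 48.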